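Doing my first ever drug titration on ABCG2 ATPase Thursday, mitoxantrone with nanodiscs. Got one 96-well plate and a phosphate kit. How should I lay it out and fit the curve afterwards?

I'd run eleven concentrations plus vehicle in triplicate, with a matched background for each, because mitoxantrone is blue and absorbs where malachite green is read. Put vehicle in column 1 and a twofold series from about 0.1 to 100 µM in columns 2 to 12, keeping any DMSO constant at 1% or less.

- Rows A to C get nanodiscs, ATP and the drug series.
- Rows D and E get the same plus 1 mM orthovanadate, which corrects for drug colour and background phosphate.
- Row F gets triplicates of no protein, no ATP, 1 µM Ko143, and 100 µM estrone-3-sulfate as a stimulation control.
- Rows G and H get duplicate phosphate standards in assay buffer. Use spare wells for drug-free reactions stopped at 0, 10 and 20 minutes to check linearity.

Start with about 0.2 µg ABCG2 per 40 µL in 50 mM HEPES pH 7.5, 150 mM NaCl and 5 mM MgCl2. Preincubate with drug for 10 minutes at 37 °C, start with 2 mM ATP, and stop after 20 minutes in the same order and at the same pace. Check your kit's ATP limit, since you may need to dilute before detection. Above all, try three protein amounts in tubes before Thursday, using phosphate-free buffers, and choose one that puts basal activity about a third of the way up the standard curve.

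Convert absorbance to phosphate, subtract the matching vanadate wells, and express rates as nmol/min/mg. Fit the individual replicates to v = basal + (plateau − basal) × [drug]/(EC50 + [drug]), allowing the plateau to lie above or below basal, and report the EC50 with its confidence interval and the fold change. If activity rises and then falls at the top, fit the rising part and call the EC50 apparent, but show every point.

Mitoxantrone often stimulates ABCG2 only weakly, and basal activity in nanodiscs can be high. A substrate can even lower the rate if ABCG2 cycles more slowly loaded than empty, though mitoxantrone may not. If Ko143 inhibits and estrone-3-sulfate stimulates, a flat or falling curve is a credible result and doesn't rule out transport. If it falls, repeat in liposomes, where basal activity is lower and the same drug may stimulate, and measure transport before calling it an inhibitor.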